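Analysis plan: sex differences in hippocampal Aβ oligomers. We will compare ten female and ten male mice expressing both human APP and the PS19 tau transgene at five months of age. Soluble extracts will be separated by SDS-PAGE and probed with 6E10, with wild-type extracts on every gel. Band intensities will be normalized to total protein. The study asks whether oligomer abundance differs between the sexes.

The primary outcome will sum separately measured oligomer bands, excluding any near 55 kDa. A band of this size occurs in C57BL/6 PS19 hippocampus without human APP, so absence from wild-type cannot establish it as Aβ. Its presence in double transgenics is not established. Recognition of human tau is the probable but unverified cause, and secondary detection of endogenous IgG is an alternative. Exclusion handles either, although it may discard genuine Aβ.

Any analysis of the excluded band will require tau-only extracts matched for age, region, extraction and tau variant. Experimental, tau-only and wild-type samples will be loaded equally on paired blots, processed with and without 6E10, and imaged at one exposure. This shows which antibody the signal depends on without identifying the protein.

Signal lacking a need for 6E10 will prompt IgG depletion and retesting. Tau-only signal requiring 6E10 will prompt tau and mock immunodepletions. Negative controls will be followed by an end-specific Aβ antibody to distinguish APP fragments.

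The sexes will be compared without this band unless it is identified as Aβ.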